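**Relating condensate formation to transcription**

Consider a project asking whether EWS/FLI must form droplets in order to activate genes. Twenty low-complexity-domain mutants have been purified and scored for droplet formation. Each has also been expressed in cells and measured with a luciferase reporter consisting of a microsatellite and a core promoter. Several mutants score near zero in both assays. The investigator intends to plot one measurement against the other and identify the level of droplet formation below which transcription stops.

Every transcription value here comes from a repeat stripped of its native surroundings. Mutants that appear silent there can equal wild type on the intact promoter while retaining partial endogenous function, so the apparent threshold may belong only to the reporter. Before fitting, measure all twenty on about 1.6 kb of native NR0B1 promoter containing the same repeat. Plot each reporter separately, and classify mutants that activate only one as context-dependent. Because this discrepancy is established for just one mutant, verify any proposed threshold by depleting EWS/FLI and measuring rescue across many genes.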